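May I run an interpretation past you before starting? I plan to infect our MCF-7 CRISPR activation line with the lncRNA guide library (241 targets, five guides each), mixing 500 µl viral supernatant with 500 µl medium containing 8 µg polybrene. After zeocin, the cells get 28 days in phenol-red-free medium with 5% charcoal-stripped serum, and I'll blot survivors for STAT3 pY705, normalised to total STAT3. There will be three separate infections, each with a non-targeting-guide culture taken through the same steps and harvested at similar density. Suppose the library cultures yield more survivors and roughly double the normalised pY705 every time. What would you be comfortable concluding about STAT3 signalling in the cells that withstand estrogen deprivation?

Let's list what touches these cells and ask what else it might do to STAT3. Polybrene ends up at an ordinary 8 µg/ml, and the supernatant brings viral particles and producer-cell factors that can briefly provoke cytokine signalling. Zeocin breaks DNA, sometimes even in resistant cells, which could encourage IL-6 secretion. However, our non-targeting cultures get all of this too, and we harvest four weeks later. To explain a doubling, the exposures would have to differ substantially between arms every time and leave a lasting effect. With reasonably similar titres, that is unlikely.

Next we have the medium. Charcoal removes some growth factors and lipids along with steroids, while omitting phenol red removes a weak estrogenic stimulus. Those changes may raise STAT3 activity themselves, but both arms share them. Crowding can also raise pY705, which would matter with more survivors, but we have matched density at harvest, and normalising to total STAT3 accounts for protein abundance.

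Then we have the pool. With about 1,200 guides, could a few active ones move a bulk blot? At the start they hardly could, but 28 days of selection can enrich their carriers, and secreted factors could affect neighbours. The blot does average over cells, so a doubling could mean twofold in all of them or sixfold in a fifth.

We can comfortably conclude that library-derived populations surviving estrogen deprivation have about twice the relative STAT3 Y705 phosphorylation of control survivors, consistent with increased STAT3 signalling accompanying their better survival. We cannot yet say which lncRNAs are responsible, whether the increase preceded deprivation, or whether survival depends on it. Sequencing the enriched guides, retesting them individually and inhibiting or knocking down STAT3 would be the next steps.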